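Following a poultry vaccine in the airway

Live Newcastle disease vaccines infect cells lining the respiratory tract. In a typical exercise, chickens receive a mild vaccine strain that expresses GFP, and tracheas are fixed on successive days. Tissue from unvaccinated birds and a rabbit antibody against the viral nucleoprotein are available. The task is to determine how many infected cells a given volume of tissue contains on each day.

Each fluorescent signal reflects how much protein a cell has made and how much remains at fixation. Reporter and antigen can therefore drift apart. With GFP rabies vaccine in fox tonsils, they overlap on day 1, but from day 2 nucleoprotein (N) accumulates and some intensely stained cells lack GFP. Faster loss of soluble GFP is the likely reason. Requiring green then misses later cells and exaggerates clearance. The evidence is sparse and qualitative, so in chickens compare both markers across time before choosing one.

1. Sample the trachea systematically, cutting slices about 150 µm thick with the epithelium intact.
2. Apply anti-N, an Alexa 568 secondary and Hoechst. Verify that any clearing treatment preserves GFP.
3. Find foci on tiled overviews of the N channel. A search for green would overlook the very cells in question.
4. Collect sequential stacks at 405, 488 and 561 nm, resolving cytoplasmic detail.
5. Set the N threshold from unvaccinated and secondary-only controls. Score every nucleated cell with cytoplasmic signal above it, regardless of GFP.
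6. Now measure GFP, and tabulate double-positive, N-only and GFP-only cells by bird and day. Examine N-only cells for inclusions, flagging debris and signal confined to phagosomes. Examine GFP-only cells for autofluorescence or poor antibody penetration.
7. Add the double-positive and N-only cells, and divide by the entire volume surveyed, including areas without foci.
8. Calculate f = N-only / (double-positive + N-only), and plot it over time beside the N and GFP densities.

If the markers agree throughout, either will serve. If f rises, use N to define infection, because a double-positive count recovers only 1 − f of the stained cells. Falling GFP density alongside steady N density points to reporter loss. Antigen can persist, however, so a claim that these cells still produce virus needs independent evidence.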